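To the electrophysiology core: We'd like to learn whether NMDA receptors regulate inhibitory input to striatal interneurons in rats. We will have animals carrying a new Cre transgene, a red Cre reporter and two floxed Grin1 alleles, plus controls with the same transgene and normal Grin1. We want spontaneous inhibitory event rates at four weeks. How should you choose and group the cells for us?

Side effects of Cre itself are accounted for, since your controls carry it too.

The harder issue is that group membership could rest on a tool whose reach nobody has measured. Cells that it fails to affect then end up under the wrong heading. In developing mouse cortex, for instance, small tracer injections miss an early-born population, and treating everything unlabelled as a different class can invert the inferred order of birth. Each class needs positive evidence.

For you, that means evidence of receptor loss. If red cells with intact currents were counted as knockouts, a real change in inhibition could be diluted and overlooked.

We don't know whether your rats will behave this way. In mouse hippocampal neurogliaform cells, Htr3A-Cre leaves about half of labelled cells with NMDA/AMPA ratios above 1 and only a quarter with no synaptic NMDA current, and older juveniles fare no better. Yet Nkx2.1-Cre removes nearly all the current using the same allele.

We therefore propose calibrating your cross first. After recording inhibitory events, we'll block GABA receptors, measure evoked AMPA current at −70 mV, then block AMPA receptors and measure NMDA current at +50 mV. Matched controls will set the lower limit for the ratio. If loss is patchy, we'll classify every cell by that limit and use escapers as controls within your mutant slices.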